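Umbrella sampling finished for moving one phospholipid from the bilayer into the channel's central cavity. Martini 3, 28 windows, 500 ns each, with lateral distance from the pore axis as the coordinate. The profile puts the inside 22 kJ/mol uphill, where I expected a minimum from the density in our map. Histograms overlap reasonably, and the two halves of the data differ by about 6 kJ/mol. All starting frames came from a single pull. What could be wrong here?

My best bet is unconverged windows that remember the pull. Your halves disagree, and overlap doesn't show that lipid height and orientation have relaxed. I'd check these in order:

- Test for hysteresis by seeding windows outward from a lipid relaxed in the map density. If the profiles disagree, use replica exchange with both sets of seeds for 1 to 2 µs per window, adding height as a coordinate if needed.
- Check the radial entropy correction. Adding kT ln r to an uncorrected profile lowers the inside by several kJ/mol relative to the bilayer.
- Remove any elastic bonds spanning the portal, and check that the cavity matches your structure.
- If the cavity is hydrophobic, count its water. An elastic network may keep it artificially wet, disfavouring lipid entry. If it's wet, compare a profile with cavity water excluded by a repulsive flat-bottomed restraint.

If a converged profile stays uphill, test the pose and hydration atomistically. The density could also be detergent or just one tail.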